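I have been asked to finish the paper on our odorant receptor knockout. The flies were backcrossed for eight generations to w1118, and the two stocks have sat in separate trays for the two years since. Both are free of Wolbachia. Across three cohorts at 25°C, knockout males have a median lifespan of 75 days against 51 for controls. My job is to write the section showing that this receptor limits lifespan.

The number that bothers me is 51. Healthy wild types can reach about 70–90 days at this temperature. Sex, diet and background shift that range, but my knockout may simply be normal and my control sick.

Nora virus is common in stocks, passes through feces and usually goes unseen. Backcrossing, excluding Wolbachia and repeating cohorts would not rule it out. If the control loses a fraction f of its life, the knockout appears to gain f/(1−f). Losing a third would produce our whole effect. Even infection in both stocks might not cancel, since the cost seems to depend on genotype.

Before writing, I need at least two generations of preparation and a repeat.

1. I will screen every stock by RT-qPCR for Nora, plus Drosophila A, C and sigma viruses, with a positive control and a host reference gene. I will use flies aged at least three weeks, since younger ones may have low titres.
2. If anything is positive, embryos from all lines get 3% bleach for three minutes, then two one-minute rinses in distilled water. This cannot remove sigma, which travels inside the egg.
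3. I will let bacteria return from fresh food. Seeding vials with feces from our untested controls could reinfect everything.
4. I will retest descendants before collecting, flip clean stocks separately, and test aged flies from each cohort, because clean stocks get reinfected.
5. I will run at least three independent cohorts alongside a second wild type, noting abdominal bloating as a nonspecific warning. Cohort medians go into an ANOVA with multiple-comparison correction, so vial effects do not masquerade as genotype effects.

If the control catches up, our claim is unsupported. I could not blame Nora specifically, since bleach removes other microbes and the evidence for large Nora effects is thin. If the gap survives, I will move on to genetic rescue.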